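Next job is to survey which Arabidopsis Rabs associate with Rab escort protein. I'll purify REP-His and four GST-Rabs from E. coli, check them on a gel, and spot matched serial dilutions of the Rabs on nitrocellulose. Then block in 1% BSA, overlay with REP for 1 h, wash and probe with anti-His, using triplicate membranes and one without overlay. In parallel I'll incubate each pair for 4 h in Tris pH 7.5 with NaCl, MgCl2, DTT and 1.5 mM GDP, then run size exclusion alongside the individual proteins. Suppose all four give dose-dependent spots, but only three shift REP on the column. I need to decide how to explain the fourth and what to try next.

Since every Rab carries GST, it's worth asking whether REP binds the tag. To explain the column shifts, that binding would have to survive gel filtration, and then all four fusions should shift REP. The fourth serves as an internal control, making GST an unlikely source of those three complexes. Weak sticking to densely spotted protein remains possible, though, and omitting the overlay doesn't test for it.

The assays also demand different things. A spot concentrates Rab and favours rebinding, whereas a column dilutes and separates the partners for tens of minutes. A modestly weaker or faster-dissociating complex could easily show only on the membrane. A largely misfolded preparation could do the same while looking fine on a gel.

I'd report three stable complexes and treat the fourth as a probable weaker or shorter-lived interaction, still unconfirmed in solution. Next, spot equimolar GST alone alongside it, and check that its solo column trace shows a proper peak outside the void volume. If it clearly exceeds GST and isn't aggregated, titrate the tag-cleaved, GDP-loaded Rab against REP by thermophoresis or calorimetry, with one of the three as a positive control. Its negative column result alone doesn't show that it can't bind.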